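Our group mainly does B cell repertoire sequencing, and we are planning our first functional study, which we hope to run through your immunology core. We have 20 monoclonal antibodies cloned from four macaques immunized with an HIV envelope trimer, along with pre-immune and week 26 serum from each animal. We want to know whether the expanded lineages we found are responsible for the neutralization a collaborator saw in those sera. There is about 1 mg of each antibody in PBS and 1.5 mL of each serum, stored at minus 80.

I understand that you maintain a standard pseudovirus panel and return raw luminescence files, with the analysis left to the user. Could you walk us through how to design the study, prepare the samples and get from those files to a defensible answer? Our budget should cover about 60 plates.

Test whether each animal's antibodies reproduce its serum's neutralization pattern and potency, then confirm with escape mutants or depletion.

1. Choose about six viruses, including the immunogen-matched strain, your collaborator's hits, a tier 1 strain and an MLV specificity control.
2. Heat-inactivate serum aliquots at 56°C for 30 to 60 minutes. Check antibody concentration and aggregation, and supply them sterile and azide-free.
3. Run eight threefold dilutions in duplicate in TZM-bl cells, starting at 50 µg/mL or 1:20 serum. Include virus-only and cell-only wells on every plate, plus positive and negative antibodies for each virus. At five samples per plate, this takes 36 plates, leaving 24 for repeats and mapping.
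4. Calculate percent neutralization as 100 × (virus-only minus sample)/(virus-only minus cell-only). Require virus signal at least ten times background and reference IC50s within threefold of expected.
5. Fit four-parameter curves with the plateau free and report IC50 or ID50 with maximum inhibition, without extrapolating. Call serum positive at threefold above both pre-immune and MLV titers. If several antibody curves reproducibly plateau near or below 50%, IC50 can hide a match, so also compare IC20 (20% absolute inhibition) with serum ID50 across the panel. This cutoff is provisional: check that negative antibodies stay below it and weakly neutralizing controls don't become broad.
6. Test each animal's serum and pooled antibodies against epitope mutants. Shared loss of activity supports a shared target.

Matching patterns show that a lineage could explain the activity, though a match only at IC20 would require more potent relatives. Claiming responsibility needs evidence that the lineage circulates at sufficient levels, ideally from serum proteomics against your repertoires, so reserve 0.5 mL of each serum. If nothing matches, sort more trimer-binding B cells.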